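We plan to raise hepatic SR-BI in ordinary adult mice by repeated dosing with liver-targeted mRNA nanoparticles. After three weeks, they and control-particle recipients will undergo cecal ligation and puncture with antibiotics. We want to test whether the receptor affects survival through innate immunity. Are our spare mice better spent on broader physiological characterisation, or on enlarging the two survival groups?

Choose characterisation. You are enlarging one outlet from a common pool, which can drain reserves in tissues that your treatment never reaches. Bigger groups would only measure the mixed effect more precisely.

The pool here is HDL cholesterol. In liver-directed SR-BI transgenics, adrenals that barely express the transgene can be almost stripped of lipid, probably by diversion, and deliver too little corticosterone in sepsis. Whether three weeks of mRNA does likewise is uncertain, but it could add deaths that you would misread as immunological.

Check resting and septic adrenals with Oil Red O in about five mice per group, and compare septic corticosterone in about eight. Before claiming an immune effect, split both particle groups into steroid replacement and vehicle arms. Measure benefit against each group's own vehicle arm, because steroids can level survival simply by making the controls worse.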